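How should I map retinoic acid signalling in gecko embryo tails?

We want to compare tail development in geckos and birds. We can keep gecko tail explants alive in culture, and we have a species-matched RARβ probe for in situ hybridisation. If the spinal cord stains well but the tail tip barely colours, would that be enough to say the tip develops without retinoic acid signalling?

No, that would be inconclusive. In the late chick tailbud, RARβ is weak even where signalling is active, as shown by a different target, Crabp2, which stains clearly and generally drops under blockade. Good spinal cord staining only tells you that your probe is functional. Whether geckos share the chick mismatch isn't established, so test the tip itself.

Make a gecko Crabp2 probe and divide stage-matched tail explants into two groups. Give one vehicle and the other antagonists of both RAR and RXR. The recipe that works for chick tailbud explants is LG100815 and LG101208 combined at 5 µM in the medium, with 24 hours a reasonable first exposure. Try those as starting conditions for your species. Then fix both groups and stain them for Crabp2 in parallel.

If the antagonists reduce Crabp2 in the region where RARβ is normally pale, that region has active retinoic acid signalling, and you can use the stain to map it qualitatively. Run this comparison before writing anything about a difference between geckos and birds.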